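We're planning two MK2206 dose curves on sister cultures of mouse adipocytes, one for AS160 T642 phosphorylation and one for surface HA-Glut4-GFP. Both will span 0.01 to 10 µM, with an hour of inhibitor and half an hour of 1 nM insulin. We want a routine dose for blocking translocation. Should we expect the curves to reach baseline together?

Top answer: One curve follows a step along the route, and the other follows arrival. Earlier steps can give encouraging readings even when later ones fall short. When pancreatic organoids are kept too long on the drugs that start their conversion to enzyme-making cells, their duct markers drop as hoped, but the enzyme genes underperform, for reasons nobody knows.

Your encouraging early reading would be phospho-AS160. If you took it as proof of continuing traffic, you would place the full block too far to the right and routinely overdose.

The Glut4 curve may well bottom out first. Around 1 µM, translocation can be absent while a substantial T642 signal remains. This too is unexplained, and it hasn't been consistent across labs, so let your paired curves test it. Include a no-insulin control at every dose, and keep the cells unpermeabilized for HA staining. Pick the lowest concentration at which the insulin-induced rise in HA/GFP is under 10% of its vehicle value. Then repeat that condition with inhibitor-resistant Akt2-W80A expressed near endogenous levels, which should restore normal translocation if the block is through Akt.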